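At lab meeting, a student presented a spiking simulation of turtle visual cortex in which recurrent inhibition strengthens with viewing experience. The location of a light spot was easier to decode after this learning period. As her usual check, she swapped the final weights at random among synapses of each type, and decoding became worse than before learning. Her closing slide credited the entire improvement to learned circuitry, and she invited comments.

Falling below the starting accuracy suggests that swapping harmed the circuit, probably by separating inhibition from the cells needing it most. Whether learned circuitry is required remains open. She should build a fresh random network from the pre-learning distribution, then scale all its inhibitory weights until its excitation/inhibition balance equals the final value. She should keep it frozen, show the same spots, confirm similar dynamics and fit a new decoder. If held-out accuracy approaches the trained model's, balance suffices for this task, although finer spatial judgments would need their own test.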